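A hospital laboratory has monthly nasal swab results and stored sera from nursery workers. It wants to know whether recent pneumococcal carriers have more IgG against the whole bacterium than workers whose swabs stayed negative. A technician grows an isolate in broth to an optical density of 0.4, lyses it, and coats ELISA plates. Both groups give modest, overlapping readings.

**1. Why is it too early to conclude that the groups are alike?**

Pneumococci live in the nose as biofilms, and the antibodies they induce tend to bind biofilm lysate better than broth lysate. A broth coating can therefore understate responses and flatten a real difference.

**2. What should the technician do next?**

She should choose an isolate that forms a strong biofilm by crystal violet staining, because a weak former offers little advantage. She then harvests its washed, adherent layer after 24 hours of static growth, alongside a mid-log culture. After identical lysis, she coats each at 2 µg/mL protein, with detergent low and equal. Every stored serum and a negative control are tested on both at an unsaturated dilution.

**3. Could she simply scale up the old readings?**

No, because no general conversion exists, and the human evidence is thin. She should report both readouts and calculate (biofilm signal − background) ÷ (broth signal − background) for each worker, distrusting ratios whose denominator is near zero. Overlap on both coatings would make the null result more credible.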